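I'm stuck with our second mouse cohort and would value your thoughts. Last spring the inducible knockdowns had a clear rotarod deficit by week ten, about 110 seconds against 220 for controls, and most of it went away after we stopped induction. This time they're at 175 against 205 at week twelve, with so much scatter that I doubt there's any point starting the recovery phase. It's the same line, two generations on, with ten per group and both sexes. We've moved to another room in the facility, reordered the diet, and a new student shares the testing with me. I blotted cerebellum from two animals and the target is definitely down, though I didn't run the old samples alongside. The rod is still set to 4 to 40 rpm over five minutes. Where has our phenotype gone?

My best bet is weaker induction from the new diet. Your controls have barely changed, and a target that is clearly down can still be above the threshold for disease. I'd check these in order:

1. The diet may deliver less inducer. Compare dose, irradiation, age and storage between orders, and weigh what the mice eat. If in doubt, switch to a fresh lot of the original formulation, stored cold and dark.
2. Breeding may have changed transgene dosage or expression. Check copy number, including any separate driver, by qPCR against spring samples. If it differs, or fresh diet doesn't restore knockdown, rebreed from well-responding families or frozen stock.
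3. The tester or room may be adding scatter. Split scores by tester, sex and cage, check them against weight, then retest with one blinded handler at a fixed time.

The quickest discriminator is to run your two lysates beside the spring samples, with a control dilution series. Shallower knockdown points to diet or genetics, while matching knockdown points towards testing, though two mice could miss patchy induction.

Hold off on recovery. If knockdown is weaker, give fresh diet for four to six weeks, testing fortnightly, and withdraw once the gap is clear. Freeze some pellets from each lot so you can have them assayed.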